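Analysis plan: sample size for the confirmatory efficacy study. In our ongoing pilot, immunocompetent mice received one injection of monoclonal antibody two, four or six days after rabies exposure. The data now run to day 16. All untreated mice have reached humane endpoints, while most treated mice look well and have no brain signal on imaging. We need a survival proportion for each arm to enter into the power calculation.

Day 16 proportions will not be used, because inflated survival would leave the study underpowered. One injection may merely postpone disease despite intact immunity and clear scans. Virus can rebound two to three weeks after dosing, and deaths can come over two months after infection. We will therefore continue the pilot for four months and calculate sample sizes from final survival, separately for each treatment day. We expect earlier treatment to do better, but laboratories report mixed results, so we will check both that ordering and the extent of relapse in our own arms.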